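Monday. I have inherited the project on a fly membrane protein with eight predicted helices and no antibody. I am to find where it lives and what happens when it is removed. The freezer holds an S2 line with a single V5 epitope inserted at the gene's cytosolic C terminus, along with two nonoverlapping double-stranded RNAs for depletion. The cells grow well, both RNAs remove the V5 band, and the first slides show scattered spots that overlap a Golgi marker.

The obvious first move is to co-stain the line I have and use it for the knockdown too. Is there any reason not to?

I would hesitate if the epitope were part of a degron cassette. That extra bulk can leave most of a multipass protein in the endoplasmic reticulum or Golgi while enough gets through to keep cells healthy. I would then build a small-epitope line and take the location from it.

But my depletion acts on RNA, and the protein carries just V5, about 1.4 kDa. This already is the line I would build. There is no degron fusion to compare it with, so I will carry on.

I will stain for V5 with Golgi, endoplasmic reticulum and endosome markers, using untagged cells to set background. For each cell, I will calculate the fraction of corrected signal within each marker mask, including dividing cells. I will report the result as the location of the V5-tagged protein. Then I will run each RNA separately beside an irrelevant RNA and see whether their phenotypes agree.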